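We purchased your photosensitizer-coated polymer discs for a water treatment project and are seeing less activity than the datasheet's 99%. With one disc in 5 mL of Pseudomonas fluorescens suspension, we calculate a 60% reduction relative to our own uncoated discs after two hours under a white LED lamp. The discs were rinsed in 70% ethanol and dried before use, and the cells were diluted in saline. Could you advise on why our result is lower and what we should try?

The most likely reason is that your discs are receiving less usable light than in the datasheet test. Only part of a white LED's output falls within the photosensitizer's absorption band, and intensity drops quickly with distance. Your 60% is 0.4 log against 2 logs for 99%, a gap that light dose alone could explain. Please compare your lamp, exposure time, volume and organism with the datasheet conditions. Then move the lamp closer or use an LED matched to the absorption peak, keeping the sample below about 28 °C, as P. fluorescens is sensitive to heat.

Contact is the next thing to improve, because singlet oxygen acts only very near the surface. Keep the disc submerged with its coated face towards the light, shake at about 100 rpm, and use 1 to 2 mL in a shallow well, or add more discs without overlapping them. The organism matters too, since Pseudomonas is generally harder to photoinactivate than Gram-positive bacteria. Saline is fine, but wash the cells twice to remove broth and start at about 100,000 CFU/mL.

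The ethanol rinse may also have extracted dye or altered the coating. Colour in the rinse or a paler disc would suggest this, and it is safest to use only sterile water on fresh discs until you have checked. Your uncoated discs could also bind more cells than ours, making the reduction look smaller, so use a coated disc wrapped in foil as the main control.

For the next run, compare water-rinsed and ethanol-rinsed discs under your present and brighter lighting, in triplicate, with dark controls and a lit suspension without a disc. Sample at 0, 1, 2 and 4 hours. This will show whether the rinse or the light is responsible. If fresh discs still fall short under the datasheet conditions, ideally with its test organism, please send us the lot number, lamp details and raw counts so that we can investigate the batch.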